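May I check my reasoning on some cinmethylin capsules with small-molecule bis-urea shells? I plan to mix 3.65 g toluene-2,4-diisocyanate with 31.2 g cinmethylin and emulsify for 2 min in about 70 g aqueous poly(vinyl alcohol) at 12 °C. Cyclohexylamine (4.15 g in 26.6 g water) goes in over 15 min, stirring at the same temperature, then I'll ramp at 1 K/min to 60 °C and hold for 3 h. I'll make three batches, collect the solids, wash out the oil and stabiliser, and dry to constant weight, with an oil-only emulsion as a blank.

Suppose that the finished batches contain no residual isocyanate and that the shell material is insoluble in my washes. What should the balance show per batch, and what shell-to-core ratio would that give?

Your isocyanate meets water before the amine arrives, so could hydrolysis divert some into oligomers? It would have to be substantial to shift the mass, and here the diisocyanate sits in oil at 12 °C for only minutes, while cyclohexylamine reacts orders of magnitude faster than water. By the time you heat, it should be essentially consumed, so I'd expect only minor oligomer formation.

You have 21.0 mmol diisocyanate and 41.8 mmol amine, effectively the required 1:2. Addition releases no by-product, so the balance should show **about 7.8 g per batch**, less handling losses, with the blank near zero. Against 31.2 g cinmethylin, that gives **1:4 shell to core**, or 20% shell by mass.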